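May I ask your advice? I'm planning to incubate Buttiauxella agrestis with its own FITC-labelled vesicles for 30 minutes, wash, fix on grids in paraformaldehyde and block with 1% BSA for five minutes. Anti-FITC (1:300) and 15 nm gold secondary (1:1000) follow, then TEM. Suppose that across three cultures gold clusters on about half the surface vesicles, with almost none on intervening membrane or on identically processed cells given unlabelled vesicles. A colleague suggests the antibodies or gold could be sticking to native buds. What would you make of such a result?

Let's draw two cells, one given FITC-labelled vesicles and one given unlabelled vesicles. Both have native buds, both carry added vesicles, and both meet the same fixative, block, antibodies and gold. If your colleague's explanation were right, we would see gold on the buds of both.

That is a fair concern, since five minutes in BSA is a short block and residual aldehydes can capture antibodies. But sticking would have to decorate half the vesicles in one sample while sparing almost all of them in its matched control, across three cultures. The nearly bare control shows that the blocking was adequate, and the clean intervening membrane supports that.

Could the label itself have moved into native buds? FITC attaches covalently, mainly to proteins, so we would need substantial carryover of reactive dye or redistribution of labelled material within 30 minutes. Either should also label the surrounding membrane. Since we see almost no gold there, this is unlikely to explain the clusters.

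We should be more careful with the figure of one half. A vesicle without gold could be a native bud, or an added vesicle whose label was sparse or inaccessible. That limits our counting without undermining the positive identifications.

So we can read the gold-decorated structures as added vesicles associated with the cell surface, and the unlabelled-vesicle control already answers your colleague. We would report that about half the surface vesicles were labelled, without assuming that the rest are native or that attachment demonstrates fusion.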